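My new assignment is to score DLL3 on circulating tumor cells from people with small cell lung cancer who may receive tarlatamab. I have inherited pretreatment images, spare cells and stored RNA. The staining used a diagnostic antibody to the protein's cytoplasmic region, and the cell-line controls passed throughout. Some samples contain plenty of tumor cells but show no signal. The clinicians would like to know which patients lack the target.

A negative stain speaks only for the small piece of protein that the antibody recognizes. Mine sees the inner tail, whereas the drug attaches to the outer domain. If a tumor splices that tail differently, I could call a potential responder target-free. Passing controls would give me no warning, since they do not carry the patient's transcripts, and further counting would repeat the error.

So I will label these samples "cytoplasmic epitope not detected" and leave drug binding open. For each, I need a validated extracellular stain on spare cells, preferably with membranes intact. I also need to amplify and sequence the RNA encoding the tail, next to a control that stains, because total counts hide isoforms.

If the outside stains and the tail is spliced differently, I will favor a false negative. If neither domain stains and RNA is scarce, I will favor low expression in those cells.

I should remember that support for this mechanism is limited, the checks are clinically unvalidated, and low scores usually bode poorly. Still, nobody should be refused treatment on the inherited images alone.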